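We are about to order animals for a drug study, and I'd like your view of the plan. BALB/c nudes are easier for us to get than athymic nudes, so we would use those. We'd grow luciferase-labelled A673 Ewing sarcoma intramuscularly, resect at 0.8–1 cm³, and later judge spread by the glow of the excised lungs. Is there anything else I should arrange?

Arrange tissue processing, because the readout needs to change with the host. About half of untreated mice of either kind get A673 lung metastases. In athymic nudes these are large enough to light up an excised lung, whereas in BALB/c nudes they are microscopic and go undetected by imaging. You could end up with no apparent disease for your drug to prevent.

Fix all the lungs and score them on hematoxylin and eosin sections, regardless of signal or appearance. Findings vary among labs, so start by confirming that your cells glow and running about ten untreated mice through both imaging and sectioning. Use the incidence on their slides to size the study. If you must have an imaging endpoint, athymic nudes will serve for large metastases, though small ones could still slip past.

The scientist writes back, "Do we actually know why the two kinds of mice differ?"

Not for certain. The BALB/c nude host probably keeps the lesions small, but different follow-up times could give the same appearance. Sections find the lesions either way, so order the BALB/c nudes and budget for slides.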